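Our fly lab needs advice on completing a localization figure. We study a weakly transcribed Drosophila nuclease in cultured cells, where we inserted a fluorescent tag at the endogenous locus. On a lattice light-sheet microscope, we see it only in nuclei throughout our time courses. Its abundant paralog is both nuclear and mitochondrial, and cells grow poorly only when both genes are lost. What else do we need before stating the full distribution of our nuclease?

Knock out the paralog in your tagged line, verify the loss, and image those cells alongside the tagged parent. This matters most because a scarce protein may be undetectable in one compartment as long as its abundant counterpart is there. Longer movies and sensitive optics leave that genetic background unchanged.

Label mitochondria and acquire both lines identically, choosing an exposure for dim mitochondrial fluorescence even if nuclei saturate. Take background cutoffs from untagged, dye-loaded cells of each genotype, and confirm detection with a tagged copy of the paralog. Inspect individual slices, since flattening a volume can superimpose unrelated structures, and tally the proportion of positive cells per culture.

Next, express the fusion from a strong promoter in wild-type cells. Mitochondrial labeling in both experiments argues for real targeting, while labeling from this one alone could be an artifact.

State the background in your legend, because the mutant cannot tell you how large the normal pool is. The approach rests on sparse plant evidence, so add the paralog back and check whether your nuclease's transcript has risen.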